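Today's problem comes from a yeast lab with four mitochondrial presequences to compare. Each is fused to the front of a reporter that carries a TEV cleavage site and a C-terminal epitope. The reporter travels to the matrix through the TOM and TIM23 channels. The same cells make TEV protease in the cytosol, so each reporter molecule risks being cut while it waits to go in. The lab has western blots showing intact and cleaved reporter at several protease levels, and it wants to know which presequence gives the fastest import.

Bands like these arise from a race. A molecule that meets the protease first is cut, while one that enters the organelle first stays whole. The blot records the winner, provided that cutting ends at import.

When does that condition fail? Think of peroxisomes, which take in folded proteins together with their binding partners. There the protease can probably enter on its substrate and go on cutting, so a blot can make very different tags look alike. You would then image where a released fluorophore ends up and weight its brightness by compartment volume.

But look at our route. TOM and TIM23 pass an unfolded chain, and a folded protease clinging to that chain would be left outside. Intact matrix protein is therefore protected, and we can read the blots as usual.

First, confirm that the strains were grown alike and contain matched amounts of protease. Second, make sure the cells were lysed rapidly under denaturing conditions, so that no cutting occurred in the tube. Third, identify the bands using a control without protease. Mitochondria normally trim off the presequence, so distinguish that small shift from TEV cleavage, and check that little untrimmed precursor accumulates. A reporter with no presequence should be cut almost completely when protease is present.

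Fourth, probe for the epitope, which the intact protein and the C-terminal fragment share. Use an unsaturated exposure and subtract the background. Fifth, divide the intact, mature signal by the sum of the mature and cleaved signals. This estimates the fraction that got in before being cut, although unequal stability of the two forms makes it approximate.

Finally, choose one protease level that leaves both bands measurable, and compare the four presequences there across independent cultures. The one with the largest intact fraction imports fastest.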